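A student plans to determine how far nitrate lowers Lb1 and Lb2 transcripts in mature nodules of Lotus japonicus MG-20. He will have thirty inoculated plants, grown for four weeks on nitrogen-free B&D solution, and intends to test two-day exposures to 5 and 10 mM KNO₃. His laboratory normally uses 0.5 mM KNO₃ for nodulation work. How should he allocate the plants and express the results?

Most people would begin by putting the controls on 0.5 mM, reasoning that a dose compatible with nodulation is harmless. In these plants, however, two days at that concentration can reduce leghemoglobin transcripts by roughly one-third to two-thirds. Higher doses then appear weaker than they are. If a gene fell to one-half in the control and one-tenth in the treatment, a tenfold repression would be recorded as fivefold. Because the initial loss varies by gene, comparisons between genes are distorted too.

A better allocation is six plants each at 0, 0.5, 5 and 10 mM KNO₃, with six on 10 mM KCl to test the effect of salt. All are harvested after the same two days, since both transcripts decline with nodule age.

The two genes are nearly identical, so qRT–PCR should use a primer in the 3′ untranslated region for Lb1 and one in the 5′ untranslated region for Lb2. After normalizing to the geometric mean of ubiquitin and eIF4A, the student should express every group, including 0.5 mM, relative to the plants given 0 mM.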